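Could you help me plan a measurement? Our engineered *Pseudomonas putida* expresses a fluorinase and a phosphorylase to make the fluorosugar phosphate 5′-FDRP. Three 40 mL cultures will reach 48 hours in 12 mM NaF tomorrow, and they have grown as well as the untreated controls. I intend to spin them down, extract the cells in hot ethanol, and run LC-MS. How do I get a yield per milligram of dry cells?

A pellet-only yield could make your working pathway look dead, because most 5′-FDRP will probably be in the medium. Charge holds it behind intact membranes, but fluoride can damage membranes while growth looks normal. Export may also contribute.

Save tomorrow's supernatant and calibrate in medium at submicromolar concentrations. Assay the wash and pellet too, spiking parallel samples before processing to measure recovery. For each fraction, calculate concentration × volume ÷ recovery, then divide their sum by dry weight. Evidence for the split is limited, so report the one you find.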